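Anaesthesia is meant to keep a mouse still while its retina is recorded. Yet urethane, by an unknown route, slows the spontaneous rhythm of a degenerating retina and sharpens its spectral peak. The traces look excellent, but a filter built from them is mistuned. More generally, a measuring aid given to every subject leaves no untreated baseline.

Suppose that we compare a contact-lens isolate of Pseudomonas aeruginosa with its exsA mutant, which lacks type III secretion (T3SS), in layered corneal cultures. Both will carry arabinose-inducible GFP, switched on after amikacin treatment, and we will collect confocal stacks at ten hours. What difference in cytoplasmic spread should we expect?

Here too, everything observed has been exposed to something that could change its behaviour.

| Role | Retina | Infection |
|---|---|---|
| Measuring aid | Urethane | GFP induction |
| Living process | Oscillation | Secretion and spread |
| False comfort | Sharp peak | Bright bacteria |

The direction comes from knowledge of Pseudomonas itself. In a laboratory strain, arabinose induction can reduce secretion and spread, making wild type resemble the vacuole-bound mutant. The mechanism is unresolved. For this isolate and tissue, suspect an artificially small gap.

Pilot the parent with both the inducible label and a T3SS-promoter GFP reporter, and compare secreted proteins with and without induction. Unless both spread and secretion are preserved, use the reporter for the parent and keep 1% arabinose for the mutant, noting that T3SS-off bacteria in the parent will go uncounted.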